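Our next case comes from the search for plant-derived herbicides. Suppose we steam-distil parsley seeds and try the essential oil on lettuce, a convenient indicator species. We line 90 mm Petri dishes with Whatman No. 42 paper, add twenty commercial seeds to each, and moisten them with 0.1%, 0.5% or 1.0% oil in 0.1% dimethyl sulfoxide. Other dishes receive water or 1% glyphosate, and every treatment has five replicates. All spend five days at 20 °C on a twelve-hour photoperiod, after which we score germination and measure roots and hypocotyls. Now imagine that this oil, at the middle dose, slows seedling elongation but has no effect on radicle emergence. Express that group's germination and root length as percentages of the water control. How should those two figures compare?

Let's start with what each measurement records. We count a seed as germinated once its radicle emerges, whereas root length reflects the growth that follows. A seed with a stunted root still counts fully towards germination, so the two percentages can separate.

Now suppose we reached the wrong answer even though the water dishes grew well and glyphosate stunted its seedlings. What would both controls miss? Neither contains dimethyl sulfoxide, so any solvent injury would be credited to the oil. To change our comparison, the solvent would have to block emergence or appreciably shorten roots by itself. At 0.1%, we have about 14 mM, giving an osmotic potential of roughly −0.035 MPa. That is a very mild stress, and this concentration is generally well tolerated by seedlings. A solvent-only treatment would document the point, but we shouldn't expect it to differ much from water.

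We can also work back to delivery. So little solvent may leave the oil as droplets, and some volatile components will escape, so the real exposure may differ from the nominal 0.5%. We should mix just before dispensing and seal all dishes alike. This affects how large the inhibition is, but we are given that this dose slows elongation, so it offers no reason to expect a different pattern.

We therefore divide the treated group's germination by the water group's germination and multiply by 100, then do the same for mean root length among germinated seeds. Germination should be about 100% of the control, while root length should be clearly below 100%. We cannot calculate how far below from the information given, but as an illustration, 19 seeds germinating per dish in both groups, with roots of 15 mm against 30 mm, would give 100% and 50%.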